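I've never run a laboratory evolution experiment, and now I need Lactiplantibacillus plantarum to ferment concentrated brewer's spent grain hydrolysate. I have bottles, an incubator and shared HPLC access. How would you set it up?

I'd run serial transfers in four independent lines, raising the hydrolysate strength gradually and judging progress by lactate produced. First, spend a week testing the parent in 20, 40, 60, 80 and 100% hydrolysate, with and without 5 g/L yeast extract and 50 mg/L manganese sulfate. This species is nutritionally demanding, and starvation can look like toxicity. Keep the cheapest supplementation that supports good sugar use, and start at the strength that roughly halves the growth rate.

Freeze one large batch of clarified, filter-sterilised hydrolysate in portions. Use 20 to 40 mL per bottle, static at 30 °C, with caps slightly loose and a starting pH of 6.2 to 6.5. Buffering matters, because otherwise you mostly select for surviving lactic acid. Try 100 mM MES at low sugar, or about 0.6 g calcium carbonate per gram of sugar at high strength. Dissolve the carbonate in your samples with dilute acid before reading OD.

Transfer 2% every one to three days, once most of the usable sugar is gone. That gives about 5.6 generations per transfer, or 200 in two to three months. Raise the strength by ten percentage points after three good transfers, and step back if a line struggles. Keep the previous bottle refrigerated, carry an uninoculated blank, and each week freeze samples in 20% glycerol at minus 80 °C and streak on MRS to check purity.

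Use the HPLC for an initial time course to set your transfer interval, then weekly for sugars, lactate and acetate. Check early which sugars your parent can use, because many strains cannot ferment xylose and passaging is unlikely to change that. If you need xylose converted, Lactiplantibacillus pentosus is a better starting point.

Finally, pick five colonies per line, grow them twice in MRS to remove temporary acclimation, and compare them with the parent in full-strength hydrolysate, retesting the best in triplicate.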